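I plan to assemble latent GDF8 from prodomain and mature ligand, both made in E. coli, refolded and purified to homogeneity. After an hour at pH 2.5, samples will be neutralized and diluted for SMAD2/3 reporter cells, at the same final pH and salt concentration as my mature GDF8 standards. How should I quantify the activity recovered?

Most people would worry about acid upsetting the cells, but your samples and standards reach them at the same pH and salinity.

A subtler question is whether you are crediting one protein with a response that several can produce. That inflates an estimate whenever a second contributor is present. With partly purified conditioned medium, acid can generate reporter activity unrelated to GDF8, possibly by releasing the host cells' latent TGFβ.

Your material, however, never comes from conditioned medium. It consists of two pure proteins from a bacterium that makes neither TGFβ nor activins, so there is no host ligand for acid to release.

Use the ordinary standard curve. Run serial dilutions alongside untreated complex, interpolate the non-saturating responses, and multiply by the dilution factor. Report the result as activity in mature GDF8 equivalents.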